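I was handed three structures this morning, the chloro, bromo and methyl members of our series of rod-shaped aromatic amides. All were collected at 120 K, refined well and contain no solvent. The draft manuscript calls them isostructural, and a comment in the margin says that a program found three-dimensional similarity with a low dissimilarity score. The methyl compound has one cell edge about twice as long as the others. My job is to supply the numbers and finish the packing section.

I need to know which molecules that score describes. XPac can find a 3-D construct made of every other molecule, leaving half the crystal unmatched while the index stays low. Being solvent-free does not rule that out. The doubled edge makes me wonder about alternation, though I should put the cells in a common setting before reading much into it.

I will rerun all three pairs on the shared core atoms with default tolerances and look for molecules left out of each construct.

A Mercury overlay should expose any such neighbours, but I cannot rely on its default of 15. With rods, those could all belong to one double layer, and I would never see a change in stacking. I will ask for 30, permit molecular differences, and start at 20% and 20°. Then I will check by eye that the cluster crosses into another double layer, and examine any near misses.

The word "isostructural" stays only for pairs with every molecule in the construct and a complete overlay. For those I will give the index, match count, RMSD, atoms and tolerances. For the others I will explain what is shared and where they diverge.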